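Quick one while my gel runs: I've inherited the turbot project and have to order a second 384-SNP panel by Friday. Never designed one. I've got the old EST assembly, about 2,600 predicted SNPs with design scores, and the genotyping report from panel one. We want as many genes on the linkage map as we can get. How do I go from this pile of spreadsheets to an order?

I'd pick one good SNP per unmapped gene, favouring those heterozygous in your mapping parents, since only those can be mapped. Ask the supplier today for their template and rescoring turnaround, and confirm the platform. If panel one was GoldenGate, that has been discontinued and you'll need new scores.

1. Sort panel one into mapped, failed and monomorphic assays. Drop genes already mapped. Rank contigs whose assay failed alongside untried ones, using a SNP away from the old oligo sites, since failure is usually local. Put contigs that were monomorphic or heterozygous in every fish last, whatever their design scores, since their other SNPs often rest on the same misleading reads.

2. Align the contigs to the published turbot genome with GMAP or minimap2 in splice mode. Keep unique hits and group contigs from the same gene.

3. Keep SNPs whose whole assay fits within one exon, ideally with 50 to 60 bases each side. Hidden introns are a major cause of failure, and scores based on ESTs miss them.

4. Remove candidates with another variant under the oligos, roughly 20 to 30 bases each side.

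5. Rank by read evidence, asking for at least two reads of the rarer allele and preferably three, then by design score. On Illumina's scale, prefer 0.6 or above and go down to 0.4 only to add a gene. If you have parental sequence, heterozygosity there outranks both.

6. Try these filters on panel one, and relax any that discard many good assays without removing failures.

7. Take the best SNP from each of about 380 untried or previously failed genes, and fill up with proven markers to check sample identity. If genes run short, retry the monomorphic ones, expecting perhaps two-thirds the usual yield, then add second SNPs in priority genes.

8. Submit these and about 50 reserves for rescoring, with genomic flanks and bracketed alleles, then replace rejects and order.

If the alignment isn't ready by Wednesday, BLAST each SNP with its flanks against the genome and keep single, unbroken matches. Expect some losses even so, and put both parents of each family on the plates in duplicate.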